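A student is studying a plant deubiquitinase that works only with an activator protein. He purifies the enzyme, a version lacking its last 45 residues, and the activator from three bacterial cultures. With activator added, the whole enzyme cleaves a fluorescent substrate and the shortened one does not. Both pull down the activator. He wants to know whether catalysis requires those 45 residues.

A truncation made alone can bind its partner and be inactive, yet work when both are made together.

**Why might that happen here?** The activator may shield the newly made enzyme from aggregation, although evidence for this mechanism is thin.

**Doesn't the full-length control exclude this?** No. Its tail may recruit the activator and permit a recovery that the truncation cannot make.

**What should he do?** He should co-express each version with the activator, purify unaggregated complexes, and compare rates at equal enzyme and saturating activator. If the truncation now works, catalysis does not require those residues.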